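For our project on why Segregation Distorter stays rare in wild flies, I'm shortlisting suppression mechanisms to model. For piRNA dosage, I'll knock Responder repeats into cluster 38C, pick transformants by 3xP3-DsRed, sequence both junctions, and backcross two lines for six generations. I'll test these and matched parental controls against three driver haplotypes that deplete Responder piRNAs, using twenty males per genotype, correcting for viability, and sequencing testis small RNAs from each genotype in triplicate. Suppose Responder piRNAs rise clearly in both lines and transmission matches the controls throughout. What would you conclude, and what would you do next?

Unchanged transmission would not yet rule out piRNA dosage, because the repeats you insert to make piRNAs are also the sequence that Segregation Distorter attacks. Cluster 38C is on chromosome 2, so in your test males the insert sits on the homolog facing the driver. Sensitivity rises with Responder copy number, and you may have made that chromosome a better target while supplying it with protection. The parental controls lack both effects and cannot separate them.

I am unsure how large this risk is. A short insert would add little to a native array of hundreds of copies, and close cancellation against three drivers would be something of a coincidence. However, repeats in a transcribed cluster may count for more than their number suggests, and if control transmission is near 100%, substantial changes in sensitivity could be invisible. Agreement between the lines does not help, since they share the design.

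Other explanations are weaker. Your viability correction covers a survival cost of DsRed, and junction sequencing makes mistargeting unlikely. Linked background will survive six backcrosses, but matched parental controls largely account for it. Survival is not the only thing a marker can change, however, so it is worth asking whether it disturbs the locus it sits in. Here a strong promoter lies inside a heterochromatic cluster, where it might alter how transcripts are processed.

Reasoning only raises that possibility. It took an experiment to find that a marked insertion can yield extra small RNAs without affecting drive, while the same insertion without its marker weakens drive. The evidence is thin and the mechanism unknown, but read counts cannot vouch for activity.

I would leave dosage on the shortlist as unresolved and test a marker-free allele next. Put loxP sites around DsRed, remove it with Cre, and check by PCR that the insert survives. Compare parental, marked and excised chromosomes against the same drivers, sequencing testes as planned. If the excised allele raises piRNAs and still does nothing, conclude only that this dose gives no net suppression of these haplotypes, since added target sensitivity remains possible.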